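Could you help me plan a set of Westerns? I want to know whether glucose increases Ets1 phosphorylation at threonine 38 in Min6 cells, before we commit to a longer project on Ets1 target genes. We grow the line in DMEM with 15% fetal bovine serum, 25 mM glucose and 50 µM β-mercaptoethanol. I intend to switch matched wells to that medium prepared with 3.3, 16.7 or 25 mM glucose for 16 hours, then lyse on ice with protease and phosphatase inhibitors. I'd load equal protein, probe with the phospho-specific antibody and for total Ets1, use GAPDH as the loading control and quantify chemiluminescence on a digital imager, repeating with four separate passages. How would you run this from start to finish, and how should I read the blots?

Let's follow a cell through the experiment. It has been living in 25 mM glucose, so the change it feels is a drop to 16.7 or 3.3 mM. Fresh serum briefly stimulates ERK, which phosphorylates threonine 38, but every well gets that pulse and it should largely subside by 16 hours.

Would the cell notice the osmotic difference? We have about 22 mOsm/kg on a background of roughly 330, or 7%. Osmotic stress signalling generally needs much larger shifts, and glucose equilibrates across the membrane while cell volume adjusts within minutes. That is an unlikely explanation at 16 hours, though 3.3 mM glucose plus 21.7 mM mannitol is an easy check.

Harvest matters more, because a wait in warm, glucose-free buffer can change ERK activity within minutes. Quick, cold handling with your inhibitors should preserve the difference.

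So we run it as planned. We seed matched wells to reach about 70% confluence and switch them all into generous volumes of medium, using one serum lot and allowing for its glucose, roughly 1 mM. At 16 hours we check that the cells look healthy, take one plate at a time onto ice, rinse once with cold PBS and lyse immediately in RIPA with inhibitors, shearing to recover nuclear protein. We load about 20–30 µg on duplicate 10% gels, transfer, block in BSA/TBST and probe separately for phospho-T38 and total Ets1, near 50–55 kDa. A MEK-inhibited or phosphatase-treated sample checks specificity. We image below saturation and back up GAPDH with a total-protein stain, since glucose can affect its expression.

We then compare phospho-Ets1 divided by total Ets1 within each passage. A consistently higher ratio at 16.7 and 25 mM than at 3.3 mM means glucose sustains greater T38 phosphorylation, even if the two high doses plateau. If both bands rise together, we have more Ets1 with the same fraction phosphorylated. If neither changes, there is no sustained effect, although an early transient remains possible.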